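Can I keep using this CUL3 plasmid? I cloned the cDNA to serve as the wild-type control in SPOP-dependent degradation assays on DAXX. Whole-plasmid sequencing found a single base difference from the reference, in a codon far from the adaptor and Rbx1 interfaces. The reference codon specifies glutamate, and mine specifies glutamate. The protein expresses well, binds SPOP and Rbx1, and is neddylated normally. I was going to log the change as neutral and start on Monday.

Best answer: A hasty verdict of "uncharacterized cullin mutant" would mislabel a good plasmid and cost you weeks of needless validation.

There is a real concern when an amino acid changes. Limited evidence suggests that even a conservative replacement outside the known interfaces can weaken the adaptor's binding to substrate while adaptor binding, Rbx1 binding and neddylation all look fine. For such a variant, you would measure adaptor–substrate binding in its presence and ask whether cells carrying it still respond to ligase depletion.

However, both of your codons specify glutamate. Your plasmid encodes wild-type CUL3, so there is no substituted residue to disturb recruitment. Synonymous changes can affect expression or splicing, but you are using a cDNA and already see good expression of a protein that assembles. Go ahead in the usual way.

1. Translate the complete insert from your sequencing file and align it with the reference protein. Confirm that any tag is in frame, as you would for every new clone.

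2. Record the base difference on the plasmid map as synonymous, so that the next user does not have to wonder about it. File your binding and neddylation blots with that record.

3. Save a glycerol stock and prepare transfection-quality DNA from the same verified clone.

4. Titrate the plasmid against fixed amounts of SPOP and DAXX, keeping total DNA constant with empty vector. Choose a dose that lowers DAXX clearly without saturating the assay. This is just the normal setup for a degradation experiment.

5. Run your planned comparisons with an empty-vector lane, and blot for DAXX, CUL3, SPOP and a loading control. Normalize DAXX to that control and repeat with independent transfections.

You do not need to repair the base, and it gives you no reason to add recruitment pull-downs or a knockdown panel. Log it as neutral and start on Monday.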